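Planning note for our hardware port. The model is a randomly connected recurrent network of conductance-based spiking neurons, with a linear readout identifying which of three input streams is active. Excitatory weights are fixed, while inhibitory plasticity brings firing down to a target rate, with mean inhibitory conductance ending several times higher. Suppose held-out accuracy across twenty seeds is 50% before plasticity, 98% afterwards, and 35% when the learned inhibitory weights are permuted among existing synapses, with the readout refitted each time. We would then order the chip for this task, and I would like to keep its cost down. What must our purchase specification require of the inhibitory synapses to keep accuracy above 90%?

The permutation result seems to demand individually programmable inhibitory weights, since the mean is preserved while accuracy falls almost to the chance level of 33%. Twenty seeds and a refitted readout make luck or a stale decoder unlikely. However, permutation destroys two things together: which input carries which weight, and how much total inhibition each neuron receives.

The second could be enough to explain the collapse. With an illustrative 100 inputs per neuron, random differences in drive are of order 10%. Plasticity cancels these cell by cell, whereas shuffling removes that compensation and adds its own scatter. When large excitatory and inhibitory currents nearly cancel, a 10% error can shift the membrane by a few millivolts, silencing some cells and letting others dominate. If the learned weights are heavy-tailed, the shuffled network could be much worse than one with uniform weights.

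Learning may also contain less detail than the synapse count suggests. A rule that targets firing rate gives all inhibitory inputs to a neuron the same error signal, so it mainly learns one number per cell. Meanwhile, the severalfold rise in conductance could itself supply much of the benefit by pulling the network out of excessive firing. Stream-specific inhibition remains possible, but nothing here isolates it.

The results therefore do not justify requiring plasticity or adjustable weights at every synapse. The likeliest adequate specification, held with moderate confidence, is fixed inhibitory connections with one programmable gain per neuron, covering the full learned range. That would need about a hundredth of the stored values in the example above.

Before ordering, simulate the same seeds with each neuron's inhibitory weights replaced by their mean, and then with one global value, including the chip's quantization and mismatch and refitting the readout. Specify the cheapest version that stays above 90%, and pay for individual weights only if both fail.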